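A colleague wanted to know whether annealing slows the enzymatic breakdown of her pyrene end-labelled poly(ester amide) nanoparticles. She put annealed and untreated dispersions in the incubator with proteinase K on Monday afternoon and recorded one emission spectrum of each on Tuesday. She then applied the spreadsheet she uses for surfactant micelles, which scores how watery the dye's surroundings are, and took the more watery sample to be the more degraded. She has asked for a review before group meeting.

Intact particles of this kind already give a water-like pyrene I_III/I_I of about 0.61, and degradation raises it to roughly 0.67–0.69. Her micelle reasoning therefore points the wrong way. Reversing the interpretation will not rescue the comparison, because the ratio can peak and then retreat to around 0.65. Tuesday's reading could lie on either side of that peak. She needs to repeat the experiment as a time course.

1. She should use purified particles stabilized with poly(vinyl alcohol), since unstabilized dispersions can give irreproducible spectra. About 6.5 µg/mL particles and 167 µg/mL proteinase K in water at 37 °C is a suitable start.
2. She should excite at 339 nm and scan 350–450 nm finely, with excitation and emission bandwidths of 2.5 and 5 nm. After checking the band maxima, she can calculate R = I(387 nm)/I(376 nm).
3. Each preparation needs an intact baseline, an enzyme-free control and a hydrolysed control (2 mM NaOH, 24 hours, 37 °C). The last establishes direction and range, which matters because the pattern is known for only a few related polymers. Neither enzyme nor base should cause an immediate shift, and all readings must share one temperature.
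4. She should read every few minutes at first, then regularly until R levels off, allowing for a peak many hours in.
5. She should calculate ΔR = R(t) − R(0) and look for a rise of 0.03–0.08 that is absent without enzyme. Three replicate standard deviations is a sensible but unvalidated cutoff.
6. She can conclude that annealing slows breakdown if it reproducibly delays the peak. R does not give percent degraded, and its decline is not recovery.

Parallel light scattering at fixed detector settings should show a falling count rate, with roughly a third left at the peak. Late size estimates will be unreliable. Mass spectrometry can confirm chain cleavage.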